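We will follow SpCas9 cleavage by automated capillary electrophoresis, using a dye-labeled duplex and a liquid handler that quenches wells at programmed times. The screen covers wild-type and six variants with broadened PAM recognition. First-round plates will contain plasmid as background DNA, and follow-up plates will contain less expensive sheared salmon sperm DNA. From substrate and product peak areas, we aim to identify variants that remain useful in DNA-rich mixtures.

Each round will get its own dose-finding plate, spanning 0.01 to 0.6 mg/mL plus competitor-free wells. Simply carrying the plasmid dose forward could erase every variant's product peak, because sheared genomic DNA can suppress cleavage much more strongly. The wild-type control's fast rate would give little warning, as mainly its plateau falls. Software will therefore divide product area by total area and estimate both plateau and rate, with endpoint scaling disabled. Screening will use doses where all enzymes cut detectably, and missing peaks will be recorded as upper bounds on product.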